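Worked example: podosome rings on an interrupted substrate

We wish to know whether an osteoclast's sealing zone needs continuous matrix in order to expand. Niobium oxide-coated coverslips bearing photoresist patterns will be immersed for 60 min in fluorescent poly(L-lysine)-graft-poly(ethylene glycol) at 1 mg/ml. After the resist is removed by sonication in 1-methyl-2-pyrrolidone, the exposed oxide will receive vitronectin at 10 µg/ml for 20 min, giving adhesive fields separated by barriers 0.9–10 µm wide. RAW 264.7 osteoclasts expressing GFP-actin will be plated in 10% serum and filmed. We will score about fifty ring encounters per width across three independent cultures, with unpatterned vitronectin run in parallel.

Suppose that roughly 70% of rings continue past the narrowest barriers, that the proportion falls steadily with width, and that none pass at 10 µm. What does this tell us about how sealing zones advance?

A sealing zone is built from podosomes, which need integrin ligand beneath them and turn over within minutes. The ring advances by assembling new podosomes at its outer edge while older ones disassemble behind. If each new podosome had to form on matrix continuous with that under its neighbours, even the narrowest barrier would stop the ring. Instead, about 70% of rings get past.

That reading requires the barriers to be non-adhesive, so we should consider whether serum proteins could coat them and provide a path. A dense poly(ethylene glycol) brush strongly resists protein adsorption, and its fluorescent label shows where the stripes are intact. Moreover, all widths share the same chemistry and medium. If serum made the brush adhesive, rings should also travel over the 10 µm stripes, and none do. Fouling is therefore a poor explanation for the crossings.

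The steady decline with width is what we would expect if the ring's actin network, or the membrane just ahead of it, can reach only a short distance to establish new adhesions. Fifty encounters per width give an uncertainty of roughly 13 percentage points near 70%, ample precision to distinguish frequent crossing from none, although the counts do not identify the bridging structure.

Sealing zones thus do not need continuous matrix to expand. They advance by a short-range process that usually bridges a gap of about 1 µm, succeeds less often as the gap widens, and fails by 10 µm.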